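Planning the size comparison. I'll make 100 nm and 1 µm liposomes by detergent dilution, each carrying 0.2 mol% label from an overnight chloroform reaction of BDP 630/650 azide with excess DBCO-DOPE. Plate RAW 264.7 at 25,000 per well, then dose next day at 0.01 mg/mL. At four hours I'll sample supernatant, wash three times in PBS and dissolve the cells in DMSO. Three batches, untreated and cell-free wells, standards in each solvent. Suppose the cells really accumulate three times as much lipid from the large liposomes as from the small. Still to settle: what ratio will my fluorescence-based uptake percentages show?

The azide clicks onto DBCO-DOPE to give a dye with a two-chain lipid anchor, which stays in the bilayer and travels with it. At a fixed 0.2 mol%, a microgram of lipid carries the same amount of dye whatever the particle size. A large liposome is much brighter than a small one, but I'm dosing and measuring by lipid mass, so particle number doesn't enter. DMSO disperses the cell-associated dye, removing differences in packing or intracellular environment, and solvent-matched standards correct for its different brightness in DMSO and medium.

Unreacted azide is the thing to consider, since free hydrophobic dye could enter cells independently of the liposomes and pull the ratio towards 1. It would need to supply a sizeable share of the cell signal. Strain-promoted coupling overnight with DBCO in excess should consume essentially all of it, and the leftover DBCO-DOPE isn't fluorescent at these wavelengths. I have no reason to expect enough free dye to distort a threefold difference.

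The dose is roughly 14 µM lipid, or about 30 nM dye. A few percent uptake, extracted into a similar volume, gives around 1 nM, which is measurable for a bright far-red dye. The labelling density is low enough that self-quenching should be minor. Three washes remove suspended liposomes, cell-free wells account for material that settles or sticks to plastic, and untreated cells give the autofluorescence.

For each well, subtract the backgrounds, convert fluorescence to amount of dye using the matching curve and volume, and divide the cell amount by cell plus supernatant. Compare that total with the input as a recovery check.

The uptake percentages should show about 3:1, large over small, within the scatter of three batches. For example, 2% for the 100 nm liposomes would go with about 6% for the 1 µm ones.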